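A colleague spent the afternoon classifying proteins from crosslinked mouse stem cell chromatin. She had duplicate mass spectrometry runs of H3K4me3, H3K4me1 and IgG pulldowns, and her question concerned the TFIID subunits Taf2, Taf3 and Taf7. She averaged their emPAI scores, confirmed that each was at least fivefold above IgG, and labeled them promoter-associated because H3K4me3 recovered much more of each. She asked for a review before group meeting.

The usual approach lets the higher score decide, and its flaw is that a pulldown reports marks over all the chromatin a protein covers, whatever lies under its peaks. This causes trouble for Polycomb proteins, which spread around repressed promoters where both marks can be similarly scarce. Their scores nearly tie, PRC2 tends to receive false enhancer calls, and all PRC1 and PRC2 subunits need flagging by name.

Her three proteins, however, belong to TFIID. That complex is focused at active promoters, where neighboring nucleosomes are rich in H3K4me3. The cause of the error is absent, and her wide margins are what such binding should produce.

Her averaging, control filter and comparison are appropriate, and the promoter calls stand. She should print the H3K4me3/H3K4me1 ratio next to each name so that the audience can see the margin. If matching ChIP-seq is available, correlating its binned signal with each mark provides the routine check. She can present the three proteins as preferring promoters without any special flag.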